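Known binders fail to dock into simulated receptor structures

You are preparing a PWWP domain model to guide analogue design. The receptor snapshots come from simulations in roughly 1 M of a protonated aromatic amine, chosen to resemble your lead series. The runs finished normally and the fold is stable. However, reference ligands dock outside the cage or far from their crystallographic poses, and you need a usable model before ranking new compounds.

One possible cause is that the probes stacked together, leaving too few free to open the cage. Their charge is heavily screened at this concentration and does not rule this out. More exhaustive docking cannot repair a closed receptor.

To diagnose it, plot the radial distribution of probe ring centres and inspect cluster sizes. Look for a tall peak at 3.5–6 Å and stacks that persist.

If both appear, attach an uncharged dummy site at each ring's centre. Assign a dummy–dummy Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol, entering 6 Å as Amber's Rmin/2. Zero its terms with every other type, or it will repel water and the cage.

Regenerate the trajectories, check that the peak is gone and the curve flattens near one, and drop the mixing period. Cluster on cage side chains and redock into open representatives, including rare ones, aiming below 2 Å RMSD.

These settings derive from a single probe model, so verify mixing for yours. They may also suppress double occupancy.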